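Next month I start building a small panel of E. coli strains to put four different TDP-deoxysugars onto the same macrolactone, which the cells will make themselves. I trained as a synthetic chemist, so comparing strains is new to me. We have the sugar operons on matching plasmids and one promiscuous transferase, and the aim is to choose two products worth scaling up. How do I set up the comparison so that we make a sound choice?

Build all four from one verified aglycone producer, changing only the sugar plasmid, and decide beforehand what makes a winner. I'd rank on usefulness of the product first, provided you can isolate enough, because titre is usually easier to improve.

- Ideally, use a parent lacking rmlC, wecDE and vioAB, which drain the shared precursor TDP-4-keto-6-deoxy-D-glucose. Keep rmlA, rmlB and any host enzyme your sugars need.
- Include an empty sugar vector control and each operon without transferase. These reveal glycosylation by host sugars and each operon's effect on aglycone supply.
- Grow three independent transformants per strain on three separate days, with every strain in each run. Repeat injections only measure instrument precision.
- Start with 25 mL in 250 mL baffled flasks at OD600 0.05, using the parent's usual medium and induction conditions. Randomise shaker positions.
- At 24, 48 and 72 hours, measure density, glycoside and remaining aglycone, extracting whole broth with an internal standard.
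- Confirm identity by LC-MS/MS, but quantify by a shared UV chromophore, charged aerosol detection or NMR-calibrated standards. Amino sugars can ionise far better than neutral ones.

Leftover aglycone with little glycoside suggests poor sugar supply or transferase fit. If their molar sum is far below the empty vector control's, better sugar supply may help even when conversion is complete. Try any deletions you skipped, then extra operon copies, and feed aglycone before rejecting that sugar.

Treat differences within the day-to-day scatter as ties, settled by stability and ease of purification. Then run the best three at one litre and choose two on isolated yield, activity and NMR confirmation. Freeze glycerol stocks at the outset so that you scale up the clones you tested.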